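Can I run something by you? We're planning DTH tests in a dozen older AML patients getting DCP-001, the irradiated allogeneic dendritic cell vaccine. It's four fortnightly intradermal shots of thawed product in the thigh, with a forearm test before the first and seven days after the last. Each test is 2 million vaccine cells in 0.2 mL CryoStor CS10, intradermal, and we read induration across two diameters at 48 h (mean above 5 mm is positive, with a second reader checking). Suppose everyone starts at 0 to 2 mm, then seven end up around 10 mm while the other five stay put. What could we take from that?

Induration at 48 hours mainly reflects fibrin, fluid and infiltrating cells, typically recruited by memory T cells. It responds to anything recognised in the injection, so the question is what else could turn 0 to 2 mm into 10 mm.

CS10 contains 10% DMSO, which can irritate skin, as can the needle and dead cells. However, the baseline test delivers the same material by the same route, so irritation alone should give similar readings both times. The medium would have to become a sensitiser in seven of twelve people. That is unlikely for a protein-free formulation: DMSO mostly causes transient wheal and flare, and delayed allergy to it or to dextran is rare. Testing the forearm also avoids lingering inflammation in the thigh. A CS10-only site would be a cheap confirmation, but the reading does not depend on it.

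The larger issue is what the T cells recognise. Four doses of allogeneic dendritic cells are a strong stimulus against foreign HLA and other nonself proteins, including any culture residues. If no leukaemia-specific immunity developed at all, seven conversions to 10 mm could still occur. Conversely, age, AML and previous chemotherapy can suppress skin responses, so a flat test may hide some priming.

The result would support vaccine-induced delayed hypersensitivity to the cell product in seven of twelve patients, a change well beyond reading error and unlikely to come from the freezing medium. Alloantigens are probably a major target, so it would not establish immunity to the patients' own leukaemia or clinical benefit. The other five would have no detectable skin response, with recall antigens helping to identify anergy. A claim of antileukaemic immunity would need paired T-cell assays against antigens such as WT1 or PRAME, presented on the patient's own HLA, or against autologous blasts.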